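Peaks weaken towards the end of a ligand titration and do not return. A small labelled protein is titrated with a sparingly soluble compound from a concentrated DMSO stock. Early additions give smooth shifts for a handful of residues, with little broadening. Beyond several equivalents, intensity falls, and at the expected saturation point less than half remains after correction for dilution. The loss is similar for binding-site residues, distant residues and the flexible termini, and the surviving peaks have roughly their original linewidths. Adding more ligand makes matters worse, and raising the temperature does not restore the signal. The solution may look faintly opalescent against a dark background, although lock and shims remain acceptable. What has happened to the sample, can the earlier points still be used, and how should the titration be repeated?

The compound has most likely exceeded its solubility and is carrying protein into aggregates too large to observe. Uniform loss with unchanged linewidths means less protein remains in solution, whereas exchange broadening would mainly affect the shifting residues. To confirm this, spin the sample and run the pellet and supernatant on a gel. Add the same amount of DMSO alone to fresh protein to exclude solvent damage.

The early points remain useful for mapping the site, provided their dilution-corrected intensities are steady. They give a Kd only if they show clear curvature and the compound was fully dissolved. Otherwise, report a lower limit, because an apparent plateau may simply mark the solubility limit.

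Before repeating, measure the compound's solubility in the same buffer by proton NMR against an internal standard, and stay below it. Lower the protein to 20 to 50 µM so that less ligand is needed. Prepare ligand-free and highest-ligand samples with identical protein and DMSO concentrations, typically 2 to 5% DMSO, and mix them for intermediate points. This avoids the local precipitation caused by injecting concentrated stock.

If saturation remains out of reach, fit the shifting residues together and report the uncertainty, or use a more soluble analogue or competition against a soluble ligand of known affinity.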